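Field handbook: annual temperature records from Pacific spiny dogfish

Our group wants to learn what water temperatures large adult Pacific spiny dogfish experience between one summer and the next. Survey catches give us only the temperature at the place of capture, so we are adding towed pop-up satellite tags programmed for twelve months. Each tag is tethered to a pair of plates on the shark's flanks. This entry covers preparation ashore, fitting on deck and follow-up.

1. Dissect a carcass as large as the animals you will tag. Find the cartilage at the base of the first dorsal spine and check its clearance from the vertebral column, because there is no established needle depth.

2. Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and 1 mm braided nylon. The pads cushion the skin beneath the plates.

3. Position a padded plate on each side below the fin, **with the front holes over the spine's base**. This choice matters most. The inviting site near the rear of the fin offers only thin muscle, and in spurdog, wires there can work out after roughly six to seven months. That would cost us the spring record.

4. Push a hollow needle from flank to flank through the cartilage just where the spine begins, to give the front wire a firm anchor. Expect more resistance than in muscle. Keep clear of the hard spine and the vertebrae to avoid damaging them.

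5. Run the second needle through the muscle under the fin, parallel to the first and one hole spacing behind, so that the holes line up. Draw both wires through and secure the plates.

6. Size the nylon loop so that the tag just trails clear of the fin, since extra length invites entanglement.

7. Assign a cause to every early ending, and retrieve tags where possible. Recapture, sensor failure and constant-depth release, which may mean death, are different from shedding. A tag that surfaces early still carrying its harness and plates suggests that the wires pulled through.

8. Examine recaptured fish for wire migration, because this placement is untested in our species. Its support is limited and comes from pregnant spurdog. Do not assume that it suits smaller fish or lasts beyond a year, or treat six good months as proof of twelve.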